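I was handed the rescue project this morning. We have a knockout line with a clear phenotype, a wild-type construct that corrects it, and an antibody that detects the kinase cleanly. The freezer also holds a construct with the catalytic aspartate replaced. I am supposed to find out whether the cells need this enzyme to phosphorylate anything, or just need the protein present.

Ordinarily I would add back that mutant and blame any failure on lost catalysis, but it could fold properly and still lose conformation-dependent functions. PKCα D463N is primed, yet binds ATP over a thousandfold more weakly and behaves abnormally, while inactive D463H matches or exceeds wild-type behavior.

So I need at least two inactive substitutions, with titrated ATP affinities, tested at equal levels beside wild type and vector. I will trust most the one regulated like wild type. Labs disagree on how general this is, so I must measure before favoring histidine.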